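Dear student,

Must a real thing pass the standard test? Biochemists often insist that two partner proteins each pull the other out of an extract. Yet true members of a membrane complex frequently manage this in only one direction, possibly because a tag is buried, and so get rejected.

Food microbiologists identify Listeria innocua strains by cutting their DNA with two enzymes. Some long-term factory residents give no pattern with one enzyme, possibly because of methylation, and demanding both patterns erases them. In both fields, the entry requirement is something one genuine class lacks.

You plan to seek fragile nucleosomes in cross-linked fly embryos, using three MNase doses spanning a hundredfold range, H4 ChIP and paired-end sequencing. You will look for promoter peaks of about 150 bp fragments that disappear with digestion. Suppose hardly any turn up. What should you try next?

Your entry requirement is length. Fragile particles are cut internally even by light digestion, so they drop out like those resident strains, leaving their promoters apparently vacant. However, simply readmitting the rejects won't work here, because intact nucleosomes drown them out.

Return to your reads and override any default that discards short fragments. Give the lightest digest's fragments under 140 bp their own track, in counts per million of that size class. Keep peaks that avoid ordinary nucleosomes or exceed the normalized mononucleosomal signal at least fourfold. Then follow each through the stronger doses, and call it fragile only if it fades markedly.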